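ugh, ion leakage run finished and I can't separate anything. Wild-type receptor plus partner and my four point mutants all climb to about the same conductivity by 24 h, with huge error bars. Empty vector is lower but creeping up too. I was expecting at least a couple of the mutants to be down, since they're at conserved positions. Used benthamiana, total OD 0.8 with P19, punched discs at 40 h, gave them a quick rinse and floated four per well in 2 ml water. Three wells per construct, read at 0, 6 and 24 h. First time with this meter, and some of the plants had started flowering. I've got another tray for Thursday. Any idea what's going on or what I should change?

My best bet is that you sampled too late with too much expression. By 40 h the tissue may already be dying, so weak and fully active receptors reach the same plateau. The quick rinse and flowering plants probably added the noise, and some creep in empty vector is normal.

First, subtract each well's zero reading and look at the 6 h values. High starting values only in receptor wells suggest death was already underway, while high, scattered values in empty vector too point to washing or handling. Check the meter with a standard and repeated readings of one sample, making sure 2 ml covers the electrodes.

For Thursday, I'd change these things:

- Use nonflowering plants, about four to five weeks old. Put the constructs you're comparing on the same leaves and rotate positions.
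- Try receptor and partner at OD 0.1 to 0.2 each without P19, keeping total OD constant with empty vector. Keep a set at the old conditions in case wild type becomes too weak.
- Punch at about 20 to 24 h, before any collapse, using a sharp borer and avoiding large veins.
- Wash the discs for 30 minutes in plenty of deionized water, then move them to fresh water.
- Aim for six wells per construct, each from a different plant, with six discs per well. Read every 2 to 3 h through the day and again at 24 and 48 h, rinsing and blotting the probe between wells.
- Finish by boiling the samples in capped tubes, cooling and reading again, so you can express leakage as a percentage of total ions.

Include a known inactive mutant if you have one, leave some patches to score visually, and freeze early discs for a blot. If the inactive control separates cleanly but your mutants still track wild type at the lower dose, they may really be active, since conserved positions often tolerate substitution. Before concluding that for any in a TIR domain, test them in the TIR fragment alone, provided the wild-type fragment kills, because the overexpressed pair can hide signaling defects.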